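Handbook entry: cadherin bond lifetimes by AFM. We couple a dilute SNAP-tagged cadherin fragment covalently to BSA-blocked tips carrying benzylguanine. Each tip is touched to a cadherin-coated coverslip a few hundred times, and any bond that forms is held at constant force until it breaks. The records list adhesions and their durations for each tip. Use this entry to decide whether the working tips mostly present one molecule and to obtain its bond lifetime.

1. Accept a tip as working only after at least two separate loaded adhesions. Despite covalent chemistry and blocking, a tip can adhere once and never again, probably because retraction strips adsorbed cadherin from the BSA. Accepting any adhesion overcounts working tips.

2. Make tips without benzylguanine, then block, incubate with the complete fusion, wash and test them identically. Protein-free and SNAP-only tips carry no cadherin, so they cannot expose this. The evidence comes from qualitative bead controls with one protein, so measure your own frequency. If these tips pass, wash better or demand more adhesions.

3. Allow enough touches to expect six adhesions from a working tip, so that under 2% are missed.

4. List once-only tips separately and leave them in the total, but drop their durations, which anchor failure may have shortened.

5. Dilute until about one tip in ten passes, so that only about 5% of those should present several molecules.

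6. Fit lifetimes from passing tips that release in one step throughout tens of adhesions, because stepwise release suggests multiple bonds.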